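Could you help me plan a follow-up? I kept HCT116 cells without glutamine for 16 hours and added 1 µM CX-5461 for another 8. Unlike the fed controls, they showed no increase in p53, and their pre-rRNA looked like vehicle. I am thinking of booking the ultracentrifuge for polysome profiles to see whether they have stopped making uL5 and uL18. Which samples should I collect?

Collect a dose series before booking anything. Those proteins continue to be synthesised without glutamine, and your unchanged pre-rRNA points to an earlier problem, which is that 1 µM isn't effective in this medium.

Keep your timings and test 0, 1, 2.5, 5 and 10 µM in fed and deprived cells. Blot p53 and run RT-qPCR for the 5′ external transcribed spacer, using each medium's vehicle as its baseline. You may see both responses return near 10 µM. Adopt the lowest concentration that gives both, and pursue downstream defects only if pre-rRNA drops alone.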